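An antibody to MYO7A stains every hair cell in the mouse cochlea. The standard promoter from the same gene, however, drives almost nothing in outer hair cells at the cochlear base, which probably use another transcription start site. Finding a protein throughout a population therefore does not show that a borrowed promoter will work throughout it.

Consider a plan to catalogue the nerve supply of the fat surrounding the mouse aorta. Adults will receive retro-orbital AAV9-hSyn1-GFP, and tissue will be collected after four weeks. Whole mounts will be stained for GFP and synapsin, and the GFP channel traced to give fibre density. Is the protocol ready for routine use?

The plan lets a promoter fragment stand in for its gene, and any cells in which the two differ will drop out of the count. Synapsin corresponds to MYO7A, and hSyn1 to the incomplete promoter. The catalogue could omit whole fibre classes.

This can happen in inguinal white fat, where most nerves contain synapsin but hSyn1 can miss tyrosine hydroxylase (TH) and CGRP axons, even after anti-GFP staining. No mechanism is known. Results vary between laboratories, and hSyn1 reportedly works in brown fat, so the aortic depot needs its own test.

Compare hSyn1 with EF1α at 1e12 vector genomes per mouse. In inguinal fat, EF1α reaches both classes with less background than CAG. Counterstain for TH and CGRP, measure how much of each carries GFP, and adopt hSyn1 only if it covers both as well as EF1α does.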